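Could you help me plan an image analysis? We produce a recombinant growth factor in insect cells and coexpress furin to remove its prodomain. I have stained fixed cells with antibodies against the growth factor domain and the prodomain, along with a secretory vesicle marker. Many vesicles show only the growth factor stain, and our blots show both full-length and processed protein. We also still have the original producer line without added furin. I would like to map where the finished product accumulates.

Start with your original line, because it can reveal whether those vesicles appear without processing. A prodomain can be present but buried by folding or a partner, and subtracting one stain from the other would then count precursor as product.

1. Run a reducing blot of that line. It must show precursor and no detectable processed band. Insect cells have their own convertases, so you may need an uncleavable construct.
2. Prepare at least three independent cultures of control and furin cells, keeping both stains and all microscope settings identical.
3. Score granularity for each antibody as 100 × SD / mean pixel intensity in summed z-stacks, using cytoplasm only. Calculate Pearson's correlation with your marker throughout the volume.
4. Compare the antibody difference between lines. If it survives without processing, or you cannot obtain a control, describe the vesicles as lacking accessible prodomain and assign no form.
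5. If it occurs only with processing, verify the assignment with an antibody specific to the cleaved end.

The case for buried epitopes is indirect and comes from another cell type. Stain nonproducing cells too, to exclude off-target binding.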